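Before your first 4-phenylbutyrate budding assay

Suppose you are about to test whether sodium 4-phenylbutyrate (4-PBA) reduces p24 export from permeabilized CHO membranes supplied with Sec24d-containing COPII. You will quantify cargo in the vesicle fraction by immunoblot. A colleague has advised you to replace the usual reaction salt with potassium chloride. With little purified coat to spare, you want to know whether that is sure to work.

Yes, chloride supports this assay, and 10 mM 4-PBA roughly halves yield-corrected p24 packaging in it. Whether it beats acetate has not been tested.

Without the change, your reaction contains about 110–160 mM acetate. Budding still works, but acetate occupies the cargo- and drug-binding B site in human Sec24a crystals grown in 500 mM acetate. It might therefore mask some inhibition with Sec24d, or it might bind too weakly to matter.

1. Make 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2 for the reaction, to keep the possible competitor out.
2. Use it for the last membrane wash too, which clears acetate left from permeabilization and earlier washing.
3. Use coat stored in 500 mM NaCl, to avoid reintroducing acetate.
4. Compare 10 mM sodium 4-PBA with 10 mM NaCl to balance sodium, and omit coat from background controls.
5. Express p24 relative to syntaxin 5, whose packaging is independent of the B site, so that fewer vesicles are not mistaken for poorer capture.

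Spend your coat on the chloride reactions.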